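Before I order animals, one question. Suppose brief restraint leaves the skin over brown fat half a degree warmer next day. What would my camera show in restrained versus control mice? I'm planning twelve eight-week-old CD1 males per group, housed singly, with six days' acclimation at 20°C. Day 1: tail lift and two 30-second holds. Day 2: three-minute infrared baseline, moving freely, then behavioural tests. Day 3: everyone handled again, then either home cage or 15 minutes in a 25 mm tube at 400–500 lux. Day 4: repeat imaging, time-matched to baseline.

The obvious expectation is that restrained mice show a warmer patch between the shoulder blades on day 4, relative to their own baselines, while controls change little.

What gives me pause is the tail lifting, since that is stressful and can itself warm brown fat. To create a false difference, though, it would have to differ between groups, and yours get the same handling on days 1 and 3. Could it hide the effect instead? It would have to push both groups to a ceiling, but the response to a brief lift fades over roughly tens of minutes, and you image the next day. Any warming from moving them into the arena occurs in both groups and both sessions, so it largely subtracts out.

So the obvious reading holds. Compare each mouse's day 4 minus day 2 value between groups, and expect the restrained mice to come out about half a degree higher wherever the camera sees that skin, with some overlap between individuals. I'd keep the handling as planned.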